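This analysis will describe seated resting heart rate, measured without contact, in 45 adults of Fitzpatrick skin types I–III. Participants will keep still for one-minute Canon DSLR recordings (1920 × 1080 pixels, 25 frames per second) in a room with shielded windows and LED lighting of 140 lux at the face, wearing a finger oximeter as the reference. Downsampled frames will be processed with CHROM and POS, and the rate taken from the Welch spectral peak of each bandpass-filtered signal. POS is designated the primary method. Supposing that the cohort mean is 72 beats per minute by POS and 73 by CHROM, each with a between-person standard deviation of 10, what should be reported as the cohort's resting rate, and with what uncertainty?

Let's start with what the camera has to see. The pulse changes skin colour by a fraction of a percent, and 140 lux is fairly dim, so we should ask whether noise could bury it. In a single pixel it could. But we average thousands of skin pixels over 1,500 frames, and downsampling by averaging keeps that benefit. With still participants and lighter skin, the spectral peak should usually be clear.

How bad would errors have to be to matter? Our standard error is 10 divided by the square root of 45, or about 1.5 beats per minute. Random measurement error is already included in that spread. To shift the mean by one standard error, we would need three or four recordings wrong by 20 beats, all in the same direction, which is unlikely here. The agreement with CHROM is reassuring, although both methods share the same video, so the oximeter is our independent check.

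So we report the designated POS result: a mean seated resting rate of 72 beats per minute, with a 95% confidence interval of about 69 to 75, a between-person standard deviation of 10 and 45 participants. We give CHROM's 73 as a sensitivity analysis, without pooling the two, and report agreement with the oximeter alongside.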